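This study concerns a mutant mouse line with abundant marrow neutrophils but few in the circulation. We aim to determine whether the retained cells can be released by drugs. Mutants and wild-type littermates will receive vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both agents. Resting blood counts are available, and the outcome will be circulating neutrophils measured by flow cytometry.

All combination data will come from mice given AMD3100 followed 20 minutes later by CXCL1. Concurrent dosing is excluded because it can rapidly kill animals, wild-type controls among them, while this interval has been tolerated. Other arms will receive vehicle at corresponding times.

Because evidence of lethality is scant and results conflict between laboratories, we will first verify our schedule and routes in a few mice of each genotype. Observation will be continuous after the second injection, under predefined humane endpoints. Distress will suspend work pending review of dose, route and interval.

Blood will be sampled before dosing and hourly for three hours after the second injection. Fold mobilization will equal the absolute neutrophil count divided by the animal's baseline. Within each genotype, the combination will be compared with both single agents.

Wild types should respond roughly additively, at about 10- to 14-fold. Mutants may respond weakly to single agents yet rise around 40-fold with both. Their low baseline inflates that ratio, so absolute counts will accompany every comparison.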